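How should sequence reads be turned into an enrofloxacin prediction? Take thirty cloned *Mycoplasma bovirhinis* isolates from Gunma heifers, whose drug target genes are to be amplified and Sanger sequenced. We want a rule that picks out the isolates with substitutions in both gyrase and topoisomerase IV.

A read reports only the template its primers amplify. Most Japanese isolates carry a divergent homolog, parC′, usually beside ordinary parC, so a wild-type parC read leaves one Ser80 site unread. About half of the double mutants have their Ser80 change only there, and they too have high enrofloxacin MICs. It follows that gyrA and parC together find only about half.

Therefore amplify and sequence gyrA, parC and parC′ separately with specific primers, and apply this rule to all thirty isolates:

Predicted low susceptibility = GyrA Ser83 changed AND (ParC Ser80 changed OR ParC′ Ser80 changed).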